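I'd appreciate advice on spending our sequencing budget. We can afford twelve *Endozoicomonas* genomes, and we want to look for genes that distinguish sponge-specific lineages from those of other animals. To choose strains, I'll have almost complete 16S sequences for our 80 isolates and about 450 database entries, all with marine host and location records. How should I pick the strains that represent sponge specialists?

Settle which clades you can defend before choosing strains. If you pick from one tree, you may spend the budget on a group that exists only under that method. For a dataset like yours, likelihood, parsimony and Bayesian trees differ pairwise on about two-thirds of their splits, even using one 16S copy type. Several host-specific clades nevertheless appear in all three.

Because a strain can carry divergent copies, first type both your sequences and the database entries, keep the dominant type, and note which hosts lose sequences. Treat this as a precaution, since it hasn't been shown to help.

Realign with outgroups and infer all three trees, checking that the Bayesian analysis converges. Quantify their disagreement by relative Robinson-Foulds distance, then retain only their common clades in a strict consensus.

Whether such clades match genome trees isn't established, so check that with your genomes before interpreting gene differences. Pick your specialists from surviving clades made up entirely of sponge sequences from several species and locations, and pick comparison strains from other hosts. If no clade qualifies, describe your picks simply as sponge isolates.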